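Dear Mira,

A neuroscientist would naturally assume that the most sensitive calcium indicator best reports rarely firing neurons. Yet strong expression of slow, sensitive indicators in the mouse dentate gyrus makes those neurons more excitable, and can cause seizures that early and final checks miss.

Botanists similarly trust MitoTracker Red, but it can make living Arabidopsis mitochondria look longer, for unsettled reasons. Stained batches agree because all share the bias. In both fields, the aid to observation shifts the result while the checks look fine.

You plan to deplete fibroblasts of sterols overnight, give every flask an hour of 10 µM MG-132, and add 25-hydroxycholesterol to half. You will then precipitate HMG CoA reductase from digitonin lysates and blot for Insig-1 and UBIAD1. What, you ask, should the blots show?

Your inhibitor, like the indicator and the dye, reaches every sample while it is alive and able to react. Even your baseline is therefore treated.

No analogy gives the direction, but limited evidence in these cells does. Expect plentiful reductase, enhanced Insig-1 binding and weakened UBIAD1 binding. Nobody has established why. The first two will reassure you, as matching batches reassure the botanist, and you might wrongly decide that sterol hardly recruits UBIAD1.

Please protect the bait by harvesting early. Give 1 µg/ml sterol or vehicle for 45 minutes at 37°C, without MG-132, geranylgeraniol or extra mevalonate. Check that both partners rise with sterol, and retest any negative from inhibited cells with and without the drug, side by side.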